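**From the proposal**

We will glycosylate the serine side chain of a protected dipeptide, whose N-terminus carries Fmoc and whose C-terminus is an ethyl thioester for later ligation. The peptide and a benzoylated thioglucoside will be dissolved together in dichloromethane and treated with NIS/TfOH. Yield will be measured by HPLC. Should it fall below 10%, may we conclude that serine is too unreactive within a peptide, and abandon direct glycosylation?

**Reviewer's comment**

That inference would be unsafe, because the substrate carries a possible second target for the activating reagent. Where a reagent can be diverted in this way, a low yield cannot distinguish an unwilling reaction site from a molecule that is being damaged elsewhere.

The promoter is meant for the sugar's sulfur, but the ligation handle contains sulfur as well. You could underestimate the serine's reactivity and discard a workable route.

Among carbohydrate acceptors, even a distant S-acetyl thioester can nearly abolish premixed coupling, probably by being attacked by the promoter. Activating the donor in advance can raise that yield to about 70%. Whether a peptide thioester behaves likewise is only a suspicion, and it needs checking.

Please add a small preactivation experiment. Expose the donor alone to 3 equivalents of AgOTf and 1.0 equivalent of p-TolSCl at −78 °C. Establish by TLC that it is consumed, then supply 0.9 equivalent of peptide and warm to −20 °C over an hour. Confirm the product's mass and the survival of its thioester. If the promoter is the obstacle, the yield should improve. If the activated donor decomposes too soon, try an imidate donor, which needs no thiophile, before blaming the serine.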